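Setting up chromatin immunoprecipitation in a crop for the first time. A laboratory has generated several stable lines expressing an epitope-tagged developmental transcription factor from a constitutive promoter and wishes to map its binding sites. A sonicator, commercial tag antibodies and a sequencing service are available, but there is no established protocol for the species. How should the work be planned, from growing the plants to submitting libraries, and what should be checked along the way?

Choose the line and tissue first, then adapt a published plant protocol in a small pilot.

1. Immunoblot the tissue where the factor normally acts, since leaves may degrade it despite abundant transcript. If blots are blank, test for degradation by treating living cells with the proteasome inhibitor MG132 or solvent alone. Keep two lines with intact protein and mild phenotypes.
2. Grow three replicates alongside untagged controls, allowing 1 to 2 g each of the tissue that gave a band.
3. Vacuum infiltrate 1% formaldehyde for 10 to 15 minutes, quench with 125 mM glycine and freeze.
4. Isolate nuclei and run a sonication time course, checking decrosslinked DNA for 200 to 500 bp fragments.
5. Save input, immunoprecipitate with 2 to 5 µg antibody and confirm recovery by blotting.
6. Test likely targets against negative regions by qPCR, aiming for fivefold enrichment.
7. Submit libraries from 1 to 10 ng DNA, including input and untagged controls, for 20 to 40 million read pairs each, more for large genomes.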